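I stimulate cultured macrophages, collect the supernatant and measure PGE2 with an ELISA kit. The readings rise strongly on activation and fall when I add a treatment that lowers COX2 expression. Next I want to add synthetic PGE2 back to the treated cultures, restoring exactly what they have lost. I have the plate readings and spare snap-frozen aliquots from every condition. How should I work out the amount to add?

Activated macrophage supernatants contain a mixture of related cyclooxygenase products, and an antibody sold as PGE2-specific may recognize several. Your ELISA therefore supports a rise and fall in prostaglandin output, but subtracting its readings could give too large a dose.

Send both stimulated conditions for liquid chromatography with tandem mass spectrometry (LC-MS/MS). Have a known 2–3 ng of deuterated PGE2-d4 added per mL before extraction to correct for losses. Require separation of authentic PGE2 and PGD2 on the C18 column, since they share a mass transition. Convert the PGE2/PGE2-d4 peak area ratios to nanograms with a standard curve, then divide by sample volume. Subtract the treated concentration from the untreated one, and multiply ng/mL by 2.84 to obtain your add-back in nM.

Experience with this bias varies among labs, so check the ELISA-to-LC-MS/MS ratio in each condition separately. A ratio near one supports the kit there.

Without instrument access, regard the ELISA figure as a probable upper estimate. Test threefold dilutions spanning roughly a hundredfold range below it, and do not claim exact replacement.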